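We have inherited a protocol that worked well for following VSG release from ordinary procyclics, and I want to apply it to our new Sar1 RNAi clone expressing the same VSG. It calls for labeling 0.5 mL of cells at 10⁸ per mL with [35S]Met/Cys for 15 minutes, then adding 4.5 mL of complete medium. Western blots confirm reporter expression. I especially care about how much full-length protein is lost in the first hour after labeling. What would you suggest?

Plan on including cycloheximide in that 4.5 mL until you have shown that this clone can do without it. Dilution is adequate in some procyclics, but a few RNAi lines keep labeling protein for up to 30 minutes, for reasons that remain untested. That would obscure loss during half of your chosen window.

Begin with the dose. Adding 50–500 µg to the prewarmed medium gives 10–100 µg/mL in your final 5 mL, a conventional range that needs confirming in your cells. Run drug-free tubes alongside, using both induced and uninduced cultures. Chill aliquots straight after mixing and at 5, 10, 20 and 30 minutes.

Recover VSG from pellets and medium by immunoprecipitation, and plot intact plus shed signal. If the untreated plot is horizontal, your inherited protocol stands. If it rises, give both cultures the least drug that flattens it.

In the full four-hour chase, intact VSG should decline without an initial bump as the fragment accumulates. Include an untreated comparison of late decay, since arresting translation might alter trafficking too.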